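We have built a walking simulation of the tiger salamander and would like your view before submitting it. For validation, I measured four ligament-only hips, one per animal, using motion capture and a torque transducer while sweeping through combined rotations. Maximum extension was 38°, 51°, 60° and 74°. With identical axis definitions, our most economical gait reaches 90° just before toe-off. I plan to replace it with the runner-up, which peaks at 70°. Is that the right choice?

The customary filter discards anything outside the cadaver envelope, but it can also discard a salamander's real walk. Your excess is 16°, while your own specimens span 36°. That cannot justify dropping the economical gait.

Start by tabulating abduction and long-axis rotation at each extension limit. Review how densely you sampled there and what torque stopped you. If the tissue allows, push harder, excluding any trial that loosens or tears it.

Next, express the toe-off pose and each sampled pose as rotation matrices A and B, and take the smallest arccos((trace(AᵀB) − 1)/2). Compare this with how far each hip reaches beyond the other three. A fifth animal has a one-in-five chance of setting a new maximum anyway, and uniformly gentle handling could hide further mobility.

Unless toe-off makes bones intersect or unseats the femur, publish results under both measured and expanded limits, describing the economical gait as unconfirmed but not excluded. No general tolerance has been established. To choose between your gaits, compare their whole strides with biplanar X-ray recordings of walking salamanders.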